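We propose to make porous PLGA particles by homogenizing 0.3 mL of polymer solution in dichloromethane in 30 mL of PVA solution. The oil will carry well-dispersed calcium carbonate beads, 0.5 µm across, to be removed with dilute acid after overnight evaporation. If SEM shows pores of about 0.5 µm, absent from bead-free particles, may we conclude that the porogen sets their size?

I paused over the 1% oil-to-water ratio, which favours very fast hardening. When a structure must grow during processing, rushing the process can leave it undersized. With 80/20 PLGA/PVP, for instance, 1% gives submicron pores, and micron-scale ones need 2–2.5%, above solvent saturation but below the collapse in pore size at 3%. The likely reason is that dissolved PVP needs time to gather into domains, yet escapes if given too long. Fine pores there would say little about the porogen's potential.

Your porogen, however, enters as a rigid solid, already at its final size and practically insoluble in both liquids. There is no growth for hardening to interrupt. Pores that match the beads and depend on their presence would support your conclusion. Keep the 1% ratio and proceed as written.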